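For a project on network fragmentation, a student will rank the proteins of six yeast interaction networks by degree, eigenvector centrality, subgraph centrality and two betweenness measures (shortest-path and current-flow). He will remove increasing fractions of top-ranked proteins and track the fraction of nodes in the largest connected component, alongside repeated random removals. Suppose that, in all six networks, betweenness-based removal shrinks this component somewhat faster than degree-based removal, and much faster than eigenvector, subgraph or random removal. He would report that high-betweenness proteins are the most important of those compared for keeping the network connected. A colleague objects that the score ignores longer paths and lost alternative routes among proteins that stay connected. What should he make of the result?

I want to check what each step does besides its intended job, starting with the score. Largest-component size counts a protein as connected whether it has many short routes or one long, fragile one, so the colleague describes it correctly. To overturn the claim, though, that blindness would have to misreport which proteins remain reachable, and it does not. Longer paths and lost redundancy are other kinds of damage. They might reorder close competitors such as degree and betweenness on another score, but I see little reason to expect a wholesale reversal, since betweenness targets the very nodes that carry routes.

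Then I consider deletion itself, which shrinks the component even when nothing else detaches. At a matched removal fraction, that contribution is essentially the same for all the rankings, so it cannot explain a large gap.

The ordering also makes structural sense to me. Eigenvector and subgraph centrality concentrate on dense clusters whose members substitute for one another. Degree catches some bridges, while betweenness seeks them directly. Agreement across six networks makes a quirk of one dataset unlikely.

I would have him report the result as planned: among the measures compared, betweenness best identifies the proteins that keep these networks connected, modestly ahead of degree and well ahead of the rest. He should define connectivity as largest-component size. Global efficiency or counts of disjoint paths would address the colleague's separate question, but his conclusion does not depend on them.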